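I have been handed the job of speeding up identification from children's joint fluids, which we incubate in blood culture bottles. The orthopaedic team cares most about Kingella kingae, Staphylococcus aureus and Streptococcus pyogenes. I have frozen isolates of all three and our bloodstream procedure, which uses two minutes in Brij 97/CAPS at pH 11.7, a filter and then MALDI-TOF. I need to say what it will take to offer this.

What catches my eye is that a harsh buffer comes before the filter, so I will collect only what withstands it. In blood cultures, Neisseria meningitidis often fails this treatment and Cutibacterium acnes can fail outright, reportedly because they lyse and wash away. C. acnes has a thick wall, so I cannot even assume my streptococcus is safe. Nor do I know about Kingella. The evidence is sparse and other labs' results vary, so I need my own.

I will seed each species into bottles with joint fluid and blood, run Escherichia coli as a positive control, and make sure the colonies identify.

For anything that repeatedly fails, I will filter matched blood-free portions after buffer or saline and compare spectra. My recovery figure will be retained cells after buffer over retained cells after saline, counted microscopically because intact dead cells still identify. If only buffer spoils the result, I need different lysis chemistry. Extra formic acid would come too late.

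I will approve species individually and keep subculturing untreated broth.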